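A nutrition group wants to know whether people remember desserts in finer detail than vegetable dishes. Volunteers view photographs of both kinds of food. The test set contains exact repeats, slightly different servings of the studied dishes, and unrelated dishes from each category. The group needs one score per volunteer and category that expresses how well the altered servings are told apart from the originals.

Suppose an altered serving brings its original to mind with probability r, and the change is then noticed with probability d. Ignoring guessing, old/new testing gives P(new | altered) = rd + (1 − r). Complete forgetting therefore earns a perfect score.

To split those terms, offer "old," "similar" and "new." Ideally, "similar" collects rd and "new" collects 1 − r. Since people also guess, subtract each category's baseline, scoring P(similar | altered) − P(similar | unrelated).

Raising r increases rd but decreases 1 − r, so scores built on the two answers can rank the foods oppositely.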